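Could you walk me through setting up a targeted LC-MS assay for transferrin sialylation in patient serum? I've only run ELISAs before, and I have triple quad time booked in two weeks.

I'd digest serum with trypsin and measure transferrin's two glycopeptides, at Asn413 and Asn611, by multiple reaction monitoring (MRM). The instrument selects each glycopeptide by mass, fragments it and measures a sugar fragment. Results are ratios, so you don't need an ELISA-style standard curve.

This week, order purified human transferrin, sequencing grade trypsin, neuraminidase, a peptide C18 column, and normal and elevated carbohydrate-deficient transferrin (CDT) controls. Ask the operator to help calculate precursor masses, including cysteine alkylation. Next week, practise the preparation:

- Capture transferrin from 10 µL of serum on anti-transferrin beads, since other glycoproteins give the same fragments. Elute briefly in acid and neutralise immediately.
- Denature in 0.1% RapiGest and 50 mM ammonium bicarbonate with 5 mM DTT for 30 minutes at 60 °C.
- Cool, then add 15 mM iodoacetamide for 30 minutes in the dark.
- Digest overnight at 37 °C with about 1 µg of trypsin.
- Acidify to cleave the detergent, spin and freeze. Prolonged warmth in acid removes sialic acid.

Spend your first instrument day on the purified transferrin digest:

- Start with 2 to 40% acetonitrile in 0.1% formic acid over 20 minutes, with the autosampler at 4 °C.
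- Target biantennary forms with zero, one and two sialic acids, plus the trisialylated triantennary form. Try charges of 3+ to 5+.
- Monitor fragments at m/z 366.1 and 204.1, adding 274.1 for sialic acid, and optimise collision energy for each.
- Use a neuraminidase-treated aliquot to locate the desialylated peaks.
- Look for monosialylated signal exactly under the disialylated peak, which suggests sialic acid loss in the ion source. If present, ask the operator to try lower desolvation temperature and gas flow as well as lower source voltages, since the cause can vary by instrument.

Report each glycoform as a percentage of its site's total. Run blanks and a pooled serum every ten samples, aiming for CVs below 15%. Also monitor both unglycosylated peptides, because alcohol misuse and type I congenital glycosylation disorders mainly cause loss of whole glycans.

Two weeks is realistic for starting a research assay. For clinical results, use validated CDT HPLC or capillary electrophoresis, or intact transferrin MS for congenital disorders.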